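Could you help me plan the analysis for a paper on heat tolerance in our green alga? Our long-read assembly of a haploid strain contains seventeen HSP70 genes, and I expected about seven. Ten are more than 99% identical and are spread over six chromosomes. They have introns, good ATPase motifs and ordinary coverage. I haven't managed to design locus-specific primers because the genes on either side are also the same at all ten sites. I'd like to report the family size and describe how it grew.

The matching neighbors on six chromosomes are what catch my eye. Something larger than HSP70 has multiplied, possibly an integrated DNA virus. These can carry spliced, host-like genes at ordinary coverage, so counting good gene models could overstate your alga's own family.

First, compare the ten regions with available endogenous virus and repeat sequences. If the unit is unknown, gather BLASTN matches from your assembly and extend a consensus to both termini, aiming for three supporting loci throughout. Keep regions that look algal, since they may belong to the element.

Second, annotate it with splicing allowed. Search for viral polymerase, capsid and envelope genes using profiles, because protein identity may be below 30%.

Third, map it back, choosing a cutoff from the observed identities. Divide nonoverlapping matched length by consensus length, and compare that with half the junction count. See whether both approach ten, then check each HSP70 locus for containment.

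If the element is viral, report its HSP70 copies separately and omit them from host duplications. Leave ambiguous fragments unresolved. Any contribution to heat tolerance would need its own test.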